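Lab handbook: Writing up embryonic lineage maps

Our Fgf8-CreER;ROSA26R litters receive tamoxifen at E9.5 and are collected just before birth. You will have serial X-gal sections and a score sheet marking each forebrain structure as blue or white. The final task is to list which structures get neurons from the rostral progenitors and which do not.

1. Score white structures as "not detected under these conditions," since descendants can go unstained.
2. Check Cre efficiency and timing first, including an E8.5 pulse. Given suitable drivers, ROSA26R marks most adult forebrain neurons.
3. Where absence matters, repeat with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching tamoxifen, age and sections. ROSA26R appears to miss some Fgf8-CreER and Fgf17-CreER neurons even before birth. The evidence is qualitative, the cause is unknown and labs disagree, so test it yourself.
4. Treat Tau-only label as a likely ROSA26R miss. Keep both crosses, because Tau omits progenitors.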